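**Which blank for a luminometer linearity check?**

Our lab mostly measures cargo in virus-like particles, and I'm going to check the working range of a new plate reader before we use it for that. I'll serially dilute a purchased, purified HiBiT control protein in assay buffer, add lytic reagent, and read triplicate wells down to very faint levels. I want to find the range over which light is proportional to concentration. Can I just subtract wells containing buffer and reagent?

Yes, buffer plus reagent is the right blank for this.

The case where it falls short is a concentrated particle sample. MMLV particles bearing VSV-G give signal in the lytic assay after PEG precipitation or ultracentrifugation, even without a tag. Buffer misses that signal, and it could make up much of the reading for a scarce cargo. Such samples need to be judged against equal volumes of identically processed untagged particles, with weak positives confirmed another way.

Your wells will hold purified protein in buffer. They contain neither particles nor concentrated culture material, so whichever of those causes the background, it is absent from your dilution series. That holds at the faint end too. Your blank already contains everything in the sample except the protein you are measuring.

Use the same buffer, volumes and incubation time in all wells. Subtract the mean blank, plot the corrected signal against concentration, and take the range where the two stay proportional. Go ahead with the plate as you have designed it.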